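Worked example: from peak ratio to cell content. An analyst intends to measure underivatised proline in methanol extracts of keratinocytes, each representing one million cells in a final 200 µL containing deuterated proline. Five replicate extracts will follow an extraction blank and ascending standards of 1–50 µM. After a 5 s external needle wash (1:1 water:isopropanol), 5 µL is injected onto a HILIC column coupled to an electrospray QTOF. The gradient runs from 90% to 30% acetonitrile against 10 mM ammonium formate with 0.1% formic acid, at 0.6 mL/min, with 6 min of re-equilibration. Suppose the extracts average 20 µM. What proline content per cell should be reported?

HILIC retains polar proline in acetonitrile-rich solvent and releases it as the water content rises. Deuterated proline elutes at nearly the same time and experiences similar ion suppression, so the peak ratio, read against the standards, gives the concentration in the extract.

The first extract follows the 50 µM standard, so could carryover inflate it? Proline is very water-soluble, and the needle wash and gradient to 70% aqueous buffer should clear it well. Even a generous assumption of 1% carryover would add only 0.5 µM to that extract, shifting the five-extract mean by 0.1 µM. That is too little to affect the answer.

The measured 20 µM lies within the calibration range and converts directly:

Amount per extract = 20 µmol/L × 200 × 10⁻⁶ L = 4 nmol.

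Amount per cell = 4 nmol ÷ 10⁶ cells = 4 × 10⁻¹⁵ mol.

The analyst should report **4 fmol of free proline per cell**, with the standard deviation of the five extracts.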